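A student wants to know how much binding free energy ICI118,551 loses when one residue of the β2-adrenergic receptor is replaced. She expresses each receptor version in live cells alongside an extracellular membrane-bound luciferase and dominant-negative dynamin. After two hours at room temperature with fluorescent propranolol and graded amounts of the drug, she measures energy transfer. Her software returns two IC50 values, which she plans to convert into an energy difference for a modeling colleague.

Question 1. Why might her IC50 values misrepresent binding?

Answer. The readout depends on surface receptor number as well as occupancy, and receptors can still arrive when endocytosis is blocked. Under her conditions, low ICI118,551 concentrations raise the wild-type signal, possibly by externalizing receptors, although that is unproven. The resulting hump distorts the fit. The mutant may respond differently, so the errors need not cancel.

Question 2. What should she do before calculating anything?

Answer. She should repeat both titrations with the two hours spent on ice, which restores normal competition at the wild-type receptor, and read promptly. Comparing warm and cold curves will show whether this also holds for her mutant. Each curve should decline without first exceeding tracer alone, and its IC50 should stay the same after longer incubation. Deleting high points would merely hide the problem.

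Question 3. How does she then obtain the energy difference?

Answer. She measures each receptor's tracer Kd on ice and calculates Ki = IC50/(1 + [tracer]/Kd). Then ΔΔG = RT ln(Ki,mutant/Ki,wild-type), with T near 273 K. Her colleague needs that temperature because cooling can change affinity.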